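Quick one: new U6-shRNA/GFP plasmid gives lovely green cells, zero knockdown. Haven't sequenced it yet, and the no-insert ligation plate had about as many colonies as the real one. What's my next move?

Sequence it, because you've probably picked empty vector. That background suggests uncut or religated backbone, which makes GFP just as well. Send four to six clones with a U6 forward primer and request the hairpin protocol. Colony PCR against the empty vector can narrow them down today.

If they're all empty, redigest the backbone longer and gel-purify it. Ligate freshly annealed oligos at about 3:1 over vector, checking that the overhangs match. If you dephosphorylate the backbone, the oligos must be phosphorylated. Aim for at least five times as many colonies as the no-insert plate.

If the hairpin turns out to be correct, measure the target by qPCR in green cells at 48 to 72 hours, and try two or three other hairpins alongside a validated one.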